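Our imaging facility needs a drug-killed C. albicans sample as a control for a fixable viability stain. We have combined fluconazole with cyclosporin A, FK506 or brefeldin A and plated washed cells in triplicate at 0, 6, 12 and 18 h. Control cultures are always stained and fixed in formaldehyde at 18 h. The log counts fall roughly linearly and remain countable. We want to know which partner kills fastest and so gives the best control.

Early killing misleads when survivors stay in culture for days and resume growth, as they can with fluconazole and cyclosporin A. A claim of lasting killing therefore needs counts at 72 h. These cultures, however, are fixed at 18 h. No survivor gets the chance to recover, and the measurements span the whole life of the sample, so the ordinary kill rate is the right measure.

If a constant fraction of viable cells is lost each hour, the count follows N(t) = N(0) × 10^(−kt). Taking logarithms gives log₁₀ N(t) = log₁₀ N(0) − kt, which matches the straight lines observed. The log reduction at fixation is then 18k, so ordering by slope also orders by final kill.

Fit log₁₀ CFU/ml against hours for each replicate, and take k as the negative of the slope. Average the three values for each partner and choose the largest. If the differences lie within replicate scatter, use the most convenient compound. Label the result as killing over 18 h.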